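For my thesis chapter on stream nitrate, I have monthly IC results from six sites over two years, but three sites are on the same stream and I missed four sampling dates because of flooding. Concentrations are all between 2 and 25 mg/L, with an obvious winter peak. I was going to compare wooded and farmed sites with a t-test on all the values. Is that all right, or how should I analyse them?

I wouldn't use that t-test, because repeated samples from a site aren't independent, so it would overstate your evidence.

Fit a mixed model to log nitrate, with land use and season as fixed effects and site and sampling date as random effects. Check the residuals for autocorrelation, and use Kenward-Roger degrees of freedom. The three connected sites also share water, so rerun with just one of them to see whether the conclusion holds. A simpler alternative is to compare site means over the dates common to all sites.

Either way, you have at most four independent streams, so emphasise the effect size, its confidence interval and each site's time series. Leave the flood dates missing, and note that your results underrepresent high flows.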